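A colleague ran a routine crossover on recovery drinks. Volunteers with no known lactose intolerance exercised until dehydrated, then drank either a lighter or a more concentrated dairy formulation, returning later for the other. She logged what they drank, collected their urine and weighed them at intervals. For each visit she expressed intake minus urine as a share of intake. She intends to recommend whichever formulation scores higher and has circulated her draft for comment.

The draft needs stool losses before it can recommend either drink. Its formula treats any water passed from the bowel as retained. Carbohydrate that escapes absorption holds water there, and hard exercise may worsen absorption even in people who normally tolerate milk. The concentrated drink is likely to be affected more, so the crossover does not cancel the error.

For the existing data, she should ask everyone about bowel movements during and after each visit, label retention as an upper bound, and state how much extra loss would erase the difference. For scale, one additional 700 g loose stool per five people offsets roughly 120 ml of mean urine savings.

In future sessions, she should weigh every stool and calculate retained water = water consumed − urine − (stool mass × water fraction) − sweat and respiratory losses. Water consumed excludes drink solids. She should compare drinks within each person at fractions from 0.75 to 0.90, and call the ranking unresolved if it changes.

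Evidence on this effect is thin, so only her own measurements can show which formulation does better.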